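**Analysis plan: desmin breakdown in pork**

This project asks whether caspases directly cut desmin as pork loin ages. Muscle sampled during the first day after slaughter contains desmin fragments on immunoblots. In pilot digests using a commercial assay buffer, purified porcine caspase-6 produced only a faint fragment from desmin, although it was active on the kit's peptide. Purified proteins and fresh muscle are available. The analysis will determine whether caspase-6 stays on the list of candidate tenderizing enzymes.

Muscle acidifies after slaughter, falling from about pH 7 to about 5.5 within a day, whereas commercial caspase buffers sit near 7.4. The pilot therefore missed the conditions of interest, and peptide activity cannot fill that gap.

Such a mismatch can change which enzyme gets the credit. Caspase-8 cleaves gasdermin E weakly in standard buffer but markedly better at pH 6.5, at the Asp270 site used by caspase-3, which it appears to bypass in acidified cells. Support for this is limited and does not show that other pairs favour acid. Caspases often lose activity as pH falls, so we will assume no direction.

1. **Primary comparison.** We will test pH 7.4, 7.0 and 6.5, adding 6.0 and 5.5 to cover the decline, which we will confirm in our own loins.
2. **Buffer.** It will contain 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. We will set pH at 37 °C and verify it after adding proteins.
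3. **Digests.** Each condition will contain 2 µM desmin with or without 100 nM enzyme, sampled at 0, 30 and 120 minutes. Enzyme-free tubes will expose contaminating proteases.
4. **Controls.** A caspase inhibitor and a candidate-site mutant must each eliminate the fragment at pH 6.5. At both extremes, we will test caspase-6 on lamin A and calcium-activated calpain on desmin.
5. **Quantification.** Fractions cleaved, f, will be compared on one gel. With substrate well below Km, −ln(1 − f)/(E × t) estimates kcat/Km from active enzyme concentration E and time t. Uniformly weak cleavage will prompt higher doses.
6. **Attribution.** We will deplete candidate proteases individually from muscle extracts held at tissue pH, because fragment size alone cannot identify an enzyme.

Caspase-6 will be classed as a poor direct candidate only if cleavage stays weak across the measured muscle range. Every conclusion will state the pH tested.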